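How far can I trust a glow to stay where it started? In plant roots, a red reporter protein meant to remain inside an internal membrane compartment partly ends up free, possibly through incomplete targeting. It slips into adjacent cells, which then seem to express a gene that may be silent there.

I found a similar account in animal imaging. Cells are tagged with a radioactive metal, but those that die give it up, and it accumulates in bone. The scan exaggerates the cells' presence there. The routes differ, yet each signal reflects its own travels as well as its origin.

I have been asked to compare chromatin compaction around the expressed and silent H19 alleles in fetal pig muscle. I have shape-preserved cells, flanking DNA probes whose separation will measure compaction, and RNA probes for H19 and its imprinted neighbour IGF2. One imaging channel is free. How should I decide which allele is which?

My instinct is to call whichever allele is nearer the H19 spot active. But then the transcript is my reporter protein or metal, and the silent allele could be the innocent neighbour. Swapped assignments would tend to blur a real difference in compaction. With a root reporter I could change the construct, whereas here I must choose among natural transcripts.

Only about a quarter of single H19 spots in this tissue adjoin a locus. The rest have probably migrated, so the nearest allele need not be their source. A spot tells me only where RNA is until DNA staining confirms the match. I'll try nascent IGF2, which stays near its locus here, developing it with tyramide before denaturing for the DNA probes. Its spots should fall within about 1 µm of an allele. Given independently established imprinting, that allele is paternal, and the other is presumably the maternal, H19-expressing copy.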